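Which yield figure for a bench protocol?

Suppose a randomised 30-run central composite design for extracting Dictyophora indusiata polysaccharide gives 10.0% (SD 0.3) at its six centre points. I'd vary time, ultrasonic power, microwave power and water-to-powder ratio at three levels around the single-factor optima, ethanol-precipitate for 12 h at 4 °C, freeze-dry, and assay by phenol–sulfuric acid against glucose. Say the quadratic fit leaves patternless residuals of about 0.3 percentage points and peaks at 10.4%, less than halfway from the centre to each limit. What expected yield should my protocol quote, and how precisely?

A polysaccharide chain in the powder first hydrates, then escapes the cell wall as cavitation and microwave heating loosen it. While the liquid remains hot and sonicated, the chain may also be cut. This would lower the yield only if fragments became small enough to stay dissolved in ethanol, since phenol–sulfuric acid responds to shortened chains much as it does to intact ones. Any such loss is already included in the measured yields, and the optimum lies well inside the tested conditions.

The chain then spends 12 hours in cold ethanol, where it aggregates with little chance of degradation, before being dried and hydrolysed for assay. Most free sugars stay in the supernatant, and different sugar residues give different amounts of colour. The result is therefore precipitable carbohydrate in glucose equivalents. That defines the yield without undermining it, provided the protocol retains the same work-up.

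The remaining concern is that a fitted maximum tends to be slightly optimistic. Here the residual scatter matches the centre-point SD, there is no pattern suggesting lack of fit, and the peak lies in a well-estimated part of the design. Its standard error should be roughly 0.1 to 0.15 percentage points, and the optimism is probably no larger. Combining that uncertainty with run-to-run scatter of 0.3 gives a prediction SD slightly above 0.3. The 0.4-point gain over the centre is modest and may not be evident in any single extraction.

The protocol should quote an expected yield of about 10.4% of dry powder mass, as glucose equivalents, with a run-to-run SD of about 0.3 percentage points. A rough 95% range for a single extraction is 9.7 to 11.1%, and the mean is known to roughly ±0.3 points. The figure should be labelled as model-predicted for this powder and equipment until confirmed at the chosen settings.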